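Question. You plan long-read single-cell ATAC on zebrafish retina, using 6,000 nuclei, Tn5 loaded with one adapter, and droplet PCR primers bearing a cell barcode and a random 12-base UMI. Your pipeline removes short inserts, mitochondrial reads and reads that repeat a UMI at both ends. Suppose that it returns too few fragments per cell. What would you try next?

Model answer. The pipeline treats a molecule's two labels as independent draws, although the ends of each strand are complementary. Such ends can pair, probably allowing an unlabelled end to extend and copy the label opposite. Agreement then needs no coincidence.

Here the single adapter supplies the complementary ends, and the label is the barcode with its UMI. The repeat filter could be removing about half the usable data, making a sound library look poor.

Identical UMIs are normal in this design, occurring in about 80% of dual-barcode reads from mammalian cells on one platform. Zebrafish should behave similarly, but I would check by reanalysing the reads before preparing more nuclei. I would extract both tags, reverse-complement one, and plot the edit distances between UMIs. There should be a large peak at zero that disappears when UMIs are shuffled within each cell. If so, I would drop the repeat filter, deduplicate by cell barcode and insertion coordinates, and use the two copies in each matched read to correct each other's sequencing errors.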